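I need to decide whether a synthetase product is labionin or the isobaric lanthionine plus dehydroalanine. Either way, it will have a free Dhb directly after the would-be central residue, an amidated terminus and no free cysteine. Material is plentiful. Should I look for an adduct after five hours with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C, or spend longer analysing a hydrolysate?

Best answer: A quick reactivity test works only if one candidate stays silent, and both of yours contain a double bond. Being slow in a flexible chain doesn't guarantee silence in a ring, which can promote addition, probably by straining the group toward its product shape. Your lanthionine form would react through dehydroalanine, but the labionin form could react through Dhb, and you would call both lanthionine.

Go with the hydrolysate. Labionin can activate that neighbouring Dhb in spite of the quaternary carbon, giving over 70% adduct under conditions that spare linear Dhb. The evidence covers only one scaffold, but that is enough to make a positive result ambiguous. Hydrolyse the peptide, derivatize the amino acids and run LC-MS. Once released, labionin and lanthionine differ in mass, so assign the ring from whichever you find.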